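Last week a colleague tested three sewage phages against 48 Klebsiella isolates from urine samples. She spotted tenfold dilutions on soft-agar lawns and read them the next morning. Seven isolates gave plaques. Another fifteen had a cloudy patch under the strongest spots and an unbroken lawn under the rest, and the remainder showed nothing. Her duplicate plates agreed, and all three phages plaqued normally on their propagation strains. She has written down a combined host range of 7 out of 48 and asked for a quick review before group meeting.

The fifteen cloudy patches without plaques are unresolved, yet they have been counted as non-hosts. Lysis from without, abortive infection, depolymerases or bacteriocins could produce them. So could a phage that makes progeny but spreads too poorly through agar to form plaques. Matching duplicates and good propagation controls fit either explanation.

For each such phage and isolate pair, she should infect exponential-phase broth at about 0.1 phage per cell, measure the starting titre, and shake for 24 hours at 37 °C. She should then remove the cells, titrate on the propagation strain, and calculate log10(final titre / starting titre). Her controls are phage in cell-free medium, phage with its propagation strain, and the isolate alone. Two independent experiments, each in duplicate, must show a rise beyond titration error and any cell-free change.

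Pairs that pass join the host range as "amplified in broth without forming plaques". Most may fail, but even a few would matter beside seven known hosts. For the meeting, she should report seven confirmed hosts and fifteen undetermined isolates.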